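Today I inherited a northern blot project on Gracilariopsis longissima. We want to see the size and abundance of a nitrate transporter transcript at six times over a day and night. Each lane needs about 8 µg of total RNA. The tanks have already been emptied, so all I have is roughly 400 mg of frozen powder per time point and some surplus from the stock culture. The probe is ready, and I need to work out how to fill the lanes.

Two extractions per time point must fill a lane, so recovery governs everything. This alga makes agar, which points me to fast guanidine lysis and silica binding. From 200 mg, that might give around 10 µg. CTAB with lithium chloride, the customary answer to slimy plants, would probably leave me at least fourfold lower and more likely to see a smear. Its strength is coping with the phenolics of brown algae. For my red, the slow workup mostly offers chances to lose RNA.

I will take a regular plant column kit, disperse each frozen portion straight into the guanidine solution, and pellet the solids. Only clear supernatant, mixed with ethanol, goes onto the membrane. After washing, drying and eluting, I will digest residual DNA and pool each pair.

Those yields are an extrapolation from a couple of relatives. Before touching the time course, I will extract the surplus in triplicate, measure the amount, and confirm that the 28S band is at least as strong as the 18S.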